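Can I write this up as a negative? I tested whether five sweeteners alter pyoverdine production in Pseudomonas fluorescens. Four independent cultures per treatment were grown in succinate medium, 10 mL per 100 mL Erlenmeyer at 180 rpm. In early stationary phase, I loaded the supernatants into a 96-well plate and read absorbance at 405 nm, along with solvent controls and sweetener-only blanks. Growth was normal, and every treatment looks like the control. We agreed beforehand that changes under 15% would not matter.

Readings like these reflect the pigment that cells released while growing, so they carry the conditions of the growth vessel. When that vessel is a microplate well, limited oxygen may restrain the controls and hide an inhibitor. Such negatives need retesting in shaken flasks filled to a tenth of their volume before anyone makes a general claim.

Your cells already grew that way, with 10 mL in a 100 mL flask. The plate only held supernatant for reading and could not have limited production. You can go ahead with the ordinary analysis.

Subtract the appropriate blank from each absorbance and divide by that culture's density. For each sweetener, calculate R as the mean normalized treated value divided by the mean normalized control value. Obtain a confidence interval using the independent cultures as your replicates.

If the interval lies entirely between 0.85 and 1.15, report no substantial effect, naming the strain, medium, dose and culture conditions. If it crosses either boundary, that sweetener remains unresolved and may need more replicates.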